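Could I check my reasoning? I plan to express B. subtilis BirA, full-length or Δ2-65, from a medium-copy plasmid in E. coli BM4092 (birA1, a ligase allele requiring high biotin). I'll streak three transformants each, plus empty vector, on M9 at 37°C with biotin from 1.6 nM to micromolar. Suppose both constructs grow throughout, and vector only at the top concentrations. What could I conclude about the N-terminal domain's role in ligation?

The first thing I'd ask is who is doing the ligating, since the host still makes its mutant BirA. Could that residual activity make the truncation look better than it is? It would have to biotinylate enough AccB to sustain fatty acid synthesis at 1.6 nM biotin, yet the empty-vector cells carry the same allele and need far more. The truncated protein would therefore have to revive the host enzyme somehow, perhaps by forming mixed dimers. That seems remote for such distant homologues, especially as BirA can ligate as a monomer. Revertants or biotin carryover don't fit either: I'd expect scattered colonies from the former and growth of the vector streaks from the latter.

Next I wonder how much of a defect the assay could hide. A medium-copy plasmid probably supplies more ligase than the cell needs, and a streak mostly tells me whether a growth threshold has been crossed. A severalfold loss of catalytic efficiency or stability could plausibly go unnoticed. Growth at 1.6 nM is still a demanding test, though, because a badly impaired enzyme should reveal itself by needing more biotin. So this limits how quantitative I can be, but it can't make a dead enzyme look active.

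I'd conclude that residues 2-65, containing the N-terminal DNA-binding domain, are not required for biotin ligation by B. subtilis BirA in vivo. The remaining protein folds, activates biotin and transfers it to E. coli AccB well enough to support growth even at the lowest biotin tested. I'd describe it as complementing like full-length BirA under these conditions. Claiming equal kinetics, or equal activity on the native B. subtilis acceptors, would take assays with purified proteins.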